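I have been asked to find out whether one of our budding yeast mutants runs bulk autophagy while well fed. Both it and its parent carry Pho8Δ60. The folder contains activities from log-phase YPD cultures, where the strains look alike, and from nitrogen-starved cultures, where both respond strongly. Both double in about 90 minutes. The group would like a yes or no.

I cannot say no yet. Activated enzyme accumulates, but growth keeps diluting it, so these cells hold only doubling time / ln 2, or about two hours, of flux. One-fifth of the starvation rate would give roughly a tenth of a four-hour starvation increase. Equal growth rates do not help me, because the difference shrinks while background stays. My starved controls barely divide, so they escape the problem.

I need to stop division. I will split three log-phase cultures per strain at OD600 0.3, give one portion 200 mM hydroxyurea, and keep another growing. I will measure activity per unit protein at zero, four and eight hours. Rapamycin is no substitute, since it induces autophagy itself.

A climbing mutant beside a flat parent would support induction, provided Sch9 Thr737 phosphorylation shows that TORC1 remains active. If the parent climbs too, drug stress confounds my comparison. The approach rests on one hyperactive Atg13 allele, so I need those checks. Until then, my answer is "inconclusive."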